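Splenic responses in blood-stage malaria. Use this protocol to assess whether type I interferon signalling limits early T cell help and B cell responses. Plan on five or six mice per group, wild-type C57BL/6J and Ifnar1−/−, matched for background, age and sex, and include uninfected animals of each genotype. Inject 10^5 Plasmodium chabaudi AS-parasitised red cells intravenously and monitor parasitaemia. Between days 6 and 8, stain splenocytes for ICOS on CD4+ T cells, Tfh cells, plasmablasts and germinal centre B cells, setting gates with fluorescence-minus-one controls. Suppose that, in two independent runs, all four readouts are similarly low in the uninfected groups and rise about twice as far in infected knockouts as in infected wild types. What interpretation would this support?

The result would support the conclusion that type I interferon signalling restrains early CD4+ T cell activation, Tfh differentiation and B cell responses during P. chabaudi infection.

The knockouts have lacked the receptor all their lives, so it is natural to ask whether they simply began with a more activated immune system. For that to explain a twofold difference, one would expect extra ICOS expression, Tfh cells, plasmablasts or germinal centre B cells before any parasites were given. The uninfected groups show that all four are similarly low in both genotypes. Ifnar1−/− mice also develop broadly normal T and B cell compartments. The difference emerges with infection, when type I interferon is induced, so lost signalling during the response is the reasonable reading.

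The four measurements also fit together biologically. ICOS promotes Tfh differentiation, Tfh cells sustain germinal centre B cells, and CD4+ T cell help drives much of the early plasmablast response. A parallel increase in all four is what releasing a brake on this pathway should produce. Matching for background, age and sex removes the usual sources of group differences, and agreement between two independent runs makes a chance result unlikely.

Compare genotypes sampled on the same day, treating each mouse as one observation and each run as a block. Test the interaction between genotype and infection, which asks directly whether the rise is greater in knockouts. Present frequencies and numbers per spleen alongside the parasitaemia curves.

Because every cell lacks the receptor, the conclusion applies to signalling in the animal as a whole and does not identify the responding cell type. Report that type I interferon signalling limits early splenic T cell help and B cell responses, which rise about twice as far in its absence.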